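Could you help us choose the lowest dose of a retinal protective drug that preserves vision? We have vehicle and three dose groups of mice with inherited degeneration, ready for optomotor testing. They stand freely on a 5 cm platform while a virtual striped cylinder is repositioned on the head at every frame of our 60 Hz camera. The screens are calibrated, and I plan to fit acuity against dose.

Slow the repositioning before collecting dose data. Fast cylinder shifts can appear to loom, causing a flinch that moves the cylinder again. Such cycles could depress measured acuity and distort your dose choice.

1. Center the cylinder on the average of the last 40 head positions, leaving rotation and scored angles unfiltered.
2. Log head and center positions in live, sighted mice, since the effect is only informally documented.
3. Widen the window until shifts stop provoking repeated flinches, even if tracking already looks smooth.
4. Lock that window for all doses, measure acuity, and fit your curve.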